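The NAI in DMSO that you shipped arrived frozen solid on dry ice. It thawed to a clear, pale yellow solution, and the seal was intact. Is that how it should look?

Yes, that is how it should look. DMSO freezes at about 18 °C, so the solution will be solid on dry ice, and clear and pale yellow is normal once thawed. With the seal intact, you can go ahead and use it.

The main thing from here is to keep it dry, because water hydrolyzes NAI and DMSO readily absorbs moisture from the air.

1. Let the vial reach room temperature before opening it, so that water doesn't condense inside. Mix it once fully thawed, since freezing can leave the concentration uneven, and spin it down briefly.
2. Divide it into single-use aliquots in dry, tightly sealing polypropylene tubes. Wear gloves and change them after any splash, as DMSO carries dissolved compounds through skin.
3. Store the aliquots with desiccant, away from light, at −20 °C, or at −80 °C for longer storage.
4. Make any dilutions in anhydrous DMSO, and add the reagent to your sample last, mixing immediately.
5. For a first experiment, try 50 to 100 mM final NAI for 10 to 15 minutes at 37 °C. With a 2 M stock, 5 µL in a 100 µL reaction gives 100 mM. Keep DMSO at or below 10%, and run a matched DMSO-only control.

Some bubbling in aqueous buffer is not usually a concern. If an older aliquot starts giving weak signal, compare it with an unopened one on an RNA you know well, since appearance alone won't reveal lost activity.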